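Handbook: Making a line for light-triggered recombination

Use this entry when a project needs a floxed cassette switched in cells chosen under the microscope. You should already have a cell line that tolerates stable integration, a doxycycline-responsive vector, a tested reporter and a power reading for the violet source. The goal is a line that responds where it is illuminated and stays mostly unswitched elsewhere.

1. Build Cre-PhoCl-ERT2-ERT2, leaving full-length Cre free at its N-terminus. This choice matters most, because one photocleavage sheds both cytoplasmic anchors. Putting PhoCl and ERT2 on each side looks safer, but can yield photoconversion with no recombination. The need for two cuts is a plausible, unconfirmed reason.
2. Join the ERT2 copies with roughly seven glycine and serine residues for flexibility. Keep both, because one alone leaks badly.
3. Sort weak expressers before introducing the reporter, so that induction for sorting cannot trip it.
4. Apply 2-10 nM doxycycline for 24 hours and wash out. Modest, brief expression restrains dark activity.
5. Begin illumination at once, because the protein lasts only about a day. Deliver 405 nm light at 0.5 mW/mm² for 30 seconds, three times at four-hour intervals.
6. Score the reporter five to six days later, alongside wells given neither treatment or only one. Red PhoCl does not establish that Cre acted.
7. Retitrate in every new cell type, since this design has been tested in few.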